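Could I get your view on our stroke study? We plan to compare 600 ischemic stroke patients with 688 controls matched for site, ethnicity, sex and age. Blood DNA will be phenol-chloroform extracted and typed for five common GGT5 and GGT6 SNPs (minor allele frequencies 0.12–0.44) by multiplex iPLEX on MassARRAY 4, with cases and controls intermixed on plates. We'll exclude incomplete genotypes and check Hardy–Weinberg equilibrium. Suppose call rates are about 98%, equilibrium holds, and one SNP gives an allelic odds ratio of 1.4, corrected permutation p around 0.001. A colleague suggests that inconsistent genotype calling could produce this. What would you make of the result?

Let's start with what miscalling would have to do. If the control allele frequency is 0.25, an odds ratio of 1.4 puts cases near 0.32. We need a gap of about seven percentage points, equivalent to roughly one case in seven gaining a risk allele through error. Mistakes that strike both groups equally generally pull the odds ratio toward one, so we need something that treats the groups differently.

What differs besides stroke? Plates and runs are shared, as are the extraction method and recruitment sites. Patient blood might have been drawn or stored differently, though, and intermixing would not cancel that. Poorer DNA can cause allele dropout, turning heterozygotes into apparent homozygotes. But iPLEX uses short amplicons, and weak samples tend to fail outright. Dropout on the scale we need should leave poor clusters, lower call rates and a heterozygote deficit. Hardy–Weinberg testing alone is an insensitive check, but equilibrium together with 98% calling makes that picture unlikely.

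Could excluding incomplete genotypes create the gap instead? If the 2% missing at this SNP all shared one homozygous genotype, we would shift the frequency by roughly one or two points, or around three if every failure also fell in one group. Even that extreme falls short, and failures at the other SNPs have little reason to select this allele. We can check cheaply by viewing the cluster plot and missingness separately for cases and controls.

So we should read this as a credible association in this population, with inconsistent calling an unlikely explanation. We would report the odds ratio with its confidence interval, roughly 1.2 to 1.7, and the corrected p value. The SNP may simply tag a nearby causal variant, so the result implicates the locus without establishing that GGT5 or GGT6 function alters stroke risk.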